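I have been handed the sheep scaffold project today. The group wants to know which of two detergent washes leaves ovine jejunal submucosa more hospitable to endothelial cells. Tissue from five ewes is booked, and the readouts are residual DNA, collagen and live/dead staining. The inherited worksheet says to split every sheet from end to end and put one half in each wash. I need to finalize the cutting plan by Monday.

My first question is whether those halves would be the same material. In pigs, an end-to-end cut can separate smooth submucosa from wrinkled, and endothelial viability at a week can be about 40 percentage points higher on the smooth part. A gap that large could hand victory to the inferior wash. Matching DNA, collagen or histology would not reassure me, because they can miss it.

I do not know whether sheep share this pattern, and even the pig evidence is narrow. I will therefore photograph each sheet once the serosa is off. If I see two textures, I will separate them and record thickness and native DNA. If I see none, I will still track the two sides. Either way, each region from each ewe gets both washes, allocated at random.

I will culture through day 7, because day 1 can mislead. Then I will take the between-wash difference per ewe and region, with confidence intervals based on five animals, pooling only if the regional differences agree. Comparing regions under one wash will show how much location matters in sheep.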